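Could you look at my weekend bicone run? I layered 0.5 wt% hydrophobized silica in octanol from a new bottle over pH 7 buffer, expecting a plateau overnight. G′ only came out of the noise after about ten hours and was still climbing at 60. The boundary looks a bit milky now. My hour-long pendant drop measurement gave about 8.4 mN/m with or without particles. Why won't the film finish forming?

My best bet is that you're measuring a growing sediment, which a bicone can't distinguish from a film. At pH 7 the interface is negatively charged, as hydrophobized silica usually is, so it can repel the particles. Meanwhile, fresh octanol takes up nearly 5 wt% water, which seems to weaken repulsion between particles, so they aggregate and sink. That fits the lag, haze and endless climb. Presaturating the octanol may make it worse.

Before another long run, compare vials for 60 hours, matching your cell's material and oil depth:

- Layer particle-free fresh octanol over buffer. Haze here shows that the liquids alone can cause it.
- Repeat your original recipe, drying and weighing samples of the upper oil to track silica loss.
- Stand silica in dry, partly wet and saturated octanol. If water speeds settling, start with dried oil, sonicate, spin out the coarse fraction and try 0.1 wt%. Trust only the period before appreciable deposition.

Your 8.4 mN/m is the bare octanol/water value, although sparse adsorption may not change it, and one hour says little about a ten-hour lag. Repeat against blanks at several pH values, ideally with positively charged silica as a control, which should lower it. If yours still doesn't, report probable sedimentation with no evidence of spontaneous adsorption, and don't quote the moduli as film properties. The same particles may still stabilize emulsions, since vigorous mixing can overcome the repulsion.

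If you need a film, try positively charged hydrophobized silica, though it can eventually settle too, or, if the oil is negotiable, dodecane. Keep the cell covered and thermostatted, since temperature swings can cloud wet octanol.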